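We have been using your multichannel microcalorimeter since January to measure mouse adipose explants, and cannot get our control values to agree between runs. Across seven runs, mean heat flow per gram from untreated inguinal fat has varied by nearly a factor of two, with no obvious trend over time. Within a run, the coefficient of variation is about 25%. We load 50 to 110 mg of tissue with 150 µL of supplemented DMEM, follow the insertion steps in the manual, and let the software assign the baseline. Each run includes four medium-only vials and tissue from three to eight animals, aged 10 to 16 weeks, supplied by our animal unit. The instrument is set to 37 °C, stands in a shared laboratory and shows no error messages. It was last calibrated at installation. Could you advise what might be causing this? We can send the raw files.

The first thing I would check is the automatic baseline. If the software selects a stretch where the vials are still settling or the tissue is already producing heat, it can shift a whole run. Overlay the uncorrected traces from all seven runs and inspect the intervals it chose. Then reanalyse using the same settled window after insertion, for example hours two to four, subtracting the mean of your four blanks. If the runs converge, adopt that procedure, and your existing data should be usable.

The next candidate is tissue loading. Pieces of 50 to 110 mg can become oxygen limited, and 150 µL provides little buffering, so heavier samples often give less heat per gram. Plot heat per gram against mass within each run. If it falls, standardise at 50 mg, within about 10%, cut into 2 to 3 mm pieces. Try 300 µL of medium if your vials allow it with adequate headspace.

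Third, the animals and sampling may differ. If your 25% variation is mainly between mice, a three-mouse mean has a standard error of about 14%, so chance could explain a good part of the spread. Inguinal fat also varies in beige cell content with age, housing temperature and position in the pad. Compare your results against age, sex, body weight and time to loading. For future runs, aim for six mice of one sex within a two-week age range, sample the same region without the lymph node, and keep the delay constant.

Check also whether tissue in the low runs waited on ice, which can depress basal heat even after rewarming. Hold it in supplemented DMEM at 37 °C, where it loses little output for up to six hours, and confirm this against the basal heat of freshly dissected pieces.

Calibration drift is less likely without a trend over time, but room temperature swings could contribute. Run medium in every position overnight with a temperature logger alongside. If the traces follow the room, move the instrument away from vents and sunlight. If they remain unstable in a steady room, or particular channels are consistently offset, arrange a service and calibration check.

Please do send the raw files, with sample masses, vial positions, animal details, dissection times and holding conditions. Until this is resolved, include untreated controls in every run and treat run as a blocking factor in your analysis.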